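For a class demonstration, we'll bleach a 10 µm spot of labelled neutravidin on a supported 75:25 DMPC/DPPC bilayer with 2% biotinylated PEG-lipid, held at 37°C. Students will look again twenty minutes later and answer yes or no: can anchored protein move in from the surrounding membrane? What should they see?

You're attaching protein to lipids not far above their melting range, where an addition can change a material's state. Near this composition, neutravidin can create submicroscopic domains, probably gel. Anyone claiming a single phase would need atomic force microscopy before and after coupling, and a diffusion comparison with a fully fluid bilayer.

Your students, though, are asked only whether protein can get there. To change that answer, domains would have to break up the fluid, and at 75% DMPC it remains connected. Anchors skirt any islands, slowing by perhaps 15%. With a recovery half-time of around ten seconds, that makes no difference after twenty minutes.

Run it as planned. They should see the spot filled in and correctly answer yes, because recovery demonstrates movement through connected fluid whether or not it contains nanodomains.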